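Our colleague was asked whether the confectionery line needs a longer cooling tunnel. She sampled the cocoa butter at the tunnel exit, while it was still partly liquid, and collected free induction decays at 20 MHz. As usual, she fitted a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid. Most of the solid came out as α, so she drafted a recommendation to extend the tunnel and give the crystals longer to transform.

Review: Hold the recommendation, because that Gaussian can absorb misfitted β/β′ signal and make absent α look dominant. Remeasure with 100 µs of FID plus CPMG echoes. Fit non-negative amplitudes over restricted distributions: Gaussians exp[−½(t/T)²] at only 11–13 µs for α; sincs (0.145–0.190 rad/µs, with Gaussian damping calibrated on tempered fat) plus 17–45 µs exponentials for β/β′; and exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Compare each class's share of the total. Validation is limited, so confirm α by diffraction before buying equipment.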